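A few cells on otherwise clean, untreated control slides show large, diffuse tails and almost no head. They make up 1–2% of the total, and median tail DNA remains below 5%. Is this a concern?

No, 1 to 2% is normal in untreated controls, and a median below 5% tail DNA indicates a healthy preparation. These are hedgehogs, heavily damaged cells that usually reflect a little cell death or handling injury, though their appearance alone doesn't establish apoptosis.

Count them separately, report their percentage and leave them out of the tail DNA measurements, using the same rule on every slide. I'd only revisit culture health and harvesting if they climbed consistently above your usual level, say towards 5 to 10%. Carry on with your current protocol.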